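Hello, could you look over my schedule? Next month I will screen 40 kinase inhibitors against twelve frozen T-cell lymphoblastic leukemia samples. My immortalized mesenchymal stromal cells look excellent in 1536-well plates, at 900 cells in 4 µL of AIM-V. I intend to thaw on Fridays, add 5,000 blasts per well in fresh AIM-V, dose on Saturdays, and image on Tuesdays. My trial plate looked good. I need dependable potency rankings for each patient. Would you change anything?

Your rankings will come from software separating nuclei on a flat stromal layer. Blasts added in fresh medium can lift that layer into uncountable clumps. Another aliquot may do this even though your trial looked good, so use stroma-conditioned medium every time.

Seed separate stromal dishes on the preceding Saturday. On Tuesday, at about 70% confluence, rinse them with PBS and switch to AIM-V. On Thursday, seed washed stroma into your plates in fresh AIM-V. On Friday, centrifuge the dish medium and immediately suspend the blasts in the undiluted supernatant at 2.5 million per mL. Gently add 2 µL to the existing 4 µL, giving one third conditioned medium. Keep your dosing and imaging days.

Look for holes and clumps in coculture wells on both days, since stroma-only wells will look fine regardless. Repeat strongly detached screens.

The size of the benefit is uncertain, so run several samples in both media. Where both layers hold, expect similar final viability and potency, even if conditioned wells start with slightly lower viability.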